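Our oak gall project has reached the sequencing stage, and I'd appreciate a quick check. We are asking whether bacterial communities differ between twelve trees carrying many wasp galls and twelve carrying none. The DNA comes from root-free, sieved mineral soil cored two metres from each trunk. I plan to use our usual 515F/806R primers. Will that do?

Yes, it will. Host reads overwhelm 16S libraries when the extract is mostly plant DNA, as it would be from the galls themselves. That calls for chloroplast-discriminating primers, size selection and sometimes blocking oligos, with a pilot because labs' results are inconsistent. You extracted root-free soil, so those measures are unnecessary.

Run 515F/806R on all the samples with an extraction blank. Classify the reads, confirm that organelle sequences are minor, and filter them out as usual. Then compare the two groups of trees at an equal depth where rarefaction curves level off.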